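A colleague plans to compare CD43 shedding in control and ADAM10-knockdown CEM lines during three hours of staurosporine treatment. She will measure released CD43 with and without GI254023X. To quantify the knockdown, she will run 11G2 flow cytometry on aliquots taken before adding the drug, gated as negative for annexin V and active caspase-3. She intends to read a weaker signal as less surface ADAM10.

Her reading is sound. The combination of CEM cells, staurosporine and 11G2 deserves a look, because apoptosis under those conditions removes nearly all staining even as ADAM10-dependent CD43 shedding picks up. Anyone claiming that the apoptotic cells had lost surface ADAM10 would need a method that bypasses the 11G2 epitope.

Her stained aliquots, however, are collected before treatment, and her gate excludes cells undergoing spontaneous apoptosis. She is measuring healthy cells, for which 11G2 is suitable. The treated cultures contribute only a shedding measurement, and release blocked by GI254023X remains a valid readout of ADAM10 activity during apoptosis. Neither part of the plan calls for another antibody or surface biotinylation.

She should stain equal numbers of intact cells from both lines and acquire them with identical settings. After subtracting each line's background, she can divide the knockdown median by the control median. She should report that ratio as the fraction of surface ADAM10 remaining at baseline and proceed with the shedding experiment as planned.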